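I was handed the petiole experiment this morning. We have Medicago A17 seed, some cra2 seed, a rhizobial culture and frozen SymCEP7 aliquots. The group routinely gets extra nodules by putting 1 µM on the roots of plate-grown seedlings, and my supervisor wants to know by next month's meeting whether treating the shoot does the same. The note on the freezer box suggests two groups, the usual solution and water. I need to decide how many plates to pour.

Those two groups would mislead me. On petioles, I should expect 1 µM to give fewer and later nodules than water. The helpful range there is 10 pM to 10 nM, with nothing detectable at 100 nM. The root endodermis probably keeps most applied peptide from reaching CRA2 in the shoot vasculature, and my droplets will skip that barrier. Why an excess inhibits is unknown.

So I need water plus seven tenfold dilutions, from 1 µM down to 1 pM. At about 24 plants each, that means 192 seedlings, then an independent repeat. My positive control is 10 nM, which I must dilute carefully because ten times more loses the effect.

I'll pour nitrogen-free slopes and keep the shoots off the agar. Four-day-old plants will get 10 µl on their cotyledon petioles, topped back up to 10 µl daily for five days. Runoff would confuse the route, so I'll watch for it.

The first drop goes on no later than the rhizobia. The susceptible root zone stays responsive for only about two days, and starting a day late seems to forfeit the boost. That timing has little evidence behind it, so I could add a late group to check. Any root-treated comparison must start at least 48 hours before inoculation.

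I'll count on days 7 and 10 to catch delays, then on day 14. Each dose will be its own category, tested two-sided against water, since a monotonic fit would conceal the reversal. For a replication under these conditions, I could prespecify one-sided tests for more nodules at 10 nM and fewer at 1 µM.

If I see no gain, I'll try lower doses before blaming delivery. I'll also confirm that cra2 loses the promotion, and that 10 nM raises shoot miR2111 precursors at 48 hours only in A17. I won't expect local root effects from these drops, and a different peptide form, species or growth setup will need its own curve.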